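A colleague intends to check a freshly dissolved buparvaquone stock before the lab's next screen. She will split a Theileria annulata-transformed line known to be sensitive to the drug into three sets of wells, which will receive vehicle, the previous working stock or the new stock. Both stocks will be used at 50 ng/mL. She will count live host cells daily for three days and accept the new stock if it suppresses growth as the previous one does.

Review: The point to consider is whether host counts could hide an effect on the parasite. They can when new compounds are being screened, since some lower Theileria load substantially while the leukocytes continue to multiply at their usual rate. Calling such a test compound inactive requires a count of parasite nuclei per cell.

Here the only drug is buparvaquone, and the line is known to respond to it. In such a line, buparvaquone arrests or kills the host cells as it reduces their parasites. Growth therefore gives an adequate answer about the stock, and parasite staining would add work without changing the decision.

Her controls cover what is needed. The vehicle wells show that the culture can grow, and the previous stock shows the response to expect. She should seed equal numbers from one healthy flask, match the solvent concentration across wells, and keep the vehicle cultures from becoming overcrowded.

The plan is approved as written. If the vehicle cultures expand and both stocks suppress growth similarly, she should put the new stock into use.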